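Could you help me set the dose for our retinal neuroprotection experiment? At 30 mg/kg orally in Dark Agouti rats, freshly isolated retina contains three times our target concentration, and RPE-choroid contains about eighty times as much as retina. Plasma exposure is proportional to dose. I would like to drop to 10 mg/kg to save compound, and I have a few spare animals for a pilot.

Hold the reduction, because about 1% adhering RPE-choroid could explain most of that retinal signal. Dose your spare rats and, after euthanasia, sample the ocular fluids in situ. Put one eye from each into 10% neutral buffered formalin for 90 minutes at room temperature so that the retina detaches more cleanly, and base your dose on those retinas.

Reserve some animals for comparing fixed against fresh eyes with the posterior layers pooled. I expect little overall loss, but experience covers few drugs. Leave a dosing margin, since pooling can hide retinal loss.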